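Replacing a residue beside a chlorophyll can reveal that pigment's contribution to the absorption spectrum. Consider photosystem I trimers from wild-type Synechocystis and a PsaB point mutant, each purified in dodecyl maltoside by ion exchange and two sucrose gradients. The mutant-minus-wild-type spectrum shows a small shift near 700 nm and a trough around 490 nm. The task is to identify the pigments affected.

Loosely bound carotenoid can survive two gradients in unequal amounts, so direct subtraction can mimic a mutation effect at 350–520 nm. Before assigning the trough, dilute both samples twofold with sucrose-free buffer and run them in parallel on fresh 10–30% sucrose gradients, keeping the detergent mild. Collect the trimers and remeasure. Divide each baseline-corrected spectrum by its 550–750 nm area, multiply by its chlorophyll count, and overlay the differences from before and after. A trough that vanishes while the red shift holds indicates loose pigment. Only persistent features are candidates for changes in integral pigments.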